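A shoot medium that regenerates untransformed tissue well is no guarantee of transgenic shoots after Agrobacterium inoculation. In the grapevine Podarok Magaracha, 2.0 mg/L benzyladenine (BA) with 0.05 mg/L of the auxin indole-3-butyric acid (IBA) regenerates most untransformed leaf explants after dark preculture. On these hormones, however, inoculated explants under kanamycin selection form callus expressing the fluorescent marker GFP but yield no transgenic plants. Raising the IBA dose does not help, whereas replacing it with about 0.4 mg/L indole-3-acetic acid (IAA) gives occasional transgenic shoots. Tuning only infection conditions or the doses of your usual hormones can therefore miss a medium that works. Infected cells under selection may need different hormones, or IAA may simply be the better auxin for this cultivar. Either way, choose the medium on inoculated explants under selection, and vary the auxin's identity as well as its dose.

1. When transforming Podarok Magaracha, use IAA instead of IBA. Modified Murashige and Skoog medium with 2.5 mg/L BA and 0.4 mg/L IAA works, although these doses are not an established optimum. A workable routine keeps these hormones from preculture through shoot formation, adding 50 mg/L kanamycin and 150 mg/L timentin after co-cultivation.

2. In other material that gives marker-positive callus but no transgenic shoots, split one inoculated batch between your usual medium and the same medium with its auxin replaced, taking 0.4 mg/L IAA as a starting point. Keep selection and lighting identical, and compare independent marker-positive shoots per explant. Start with several hundred explants per medium and adjust, because few or no shoots on both is inconclusive.

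3. If you go on to screen doses, keep the auxin steps small, since the useful range appears to be narrow. A workable grid crosses 0.1–0.5 mg/L auxin, in steps of 0.1, with 1.5–3.0 mg/L BA, in steps of 0.5.

4. Plan for a partial fix. Even on a productive IAA medium, at most a few percent of explants give a fluorescent shoot. Elongate these shoots on the explant in darkness before rooting, and expect most of them to fail to elongate. Inoculate hundreds of explants, and count confirmed plants separately from fluorescent shoots.

The advantage of IAA is known for leaf explants of one cultivar under one selection regime, and it isn't established for other genotypes, species or selection agents. If your usual medium already gives transgenic shoots, as appears to be the case for the cultivar Thompson Seedless, keep it. Otherwise, when transformed tissue persists without forming shoots, make a different auxin the first thing you try, and expect low yields.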